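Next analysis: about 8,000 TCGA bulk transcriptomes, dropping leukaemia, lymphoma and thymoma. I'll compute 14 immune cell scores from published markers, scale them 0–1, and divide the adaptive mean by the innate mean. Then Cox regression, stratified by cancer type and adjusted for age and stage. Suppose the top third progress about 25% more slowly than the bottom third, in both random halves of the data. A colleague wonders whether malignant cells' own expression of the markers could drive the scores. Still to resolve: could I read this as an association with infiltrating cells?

Bulk RNA does not reveal which cell made a transcript, so the colleague's concern is reasonable. To explain this result, however, malignant cells would have to express enough markers to shift averages over several cell types, in a way that tracks progression within cancer types. Most established markers, such as the CD3 chains and CD19, are strongly restricted to leukocytes, and the cancers in which tumour or resident lymphoid cells would obviously dominate have been removed. Occasional aberrant expression is diluted across genes and scores, while stratification absorbs baseline differences between cancer types. It is unlikely to drive the finding, although agreement between random halves would not itself exclude it.

The ratio could also become unstable in tumours with very little innate signal. Averaging several scores and comparing thirds limits the influence of such extremes, so this is unlikely to generate the association either.

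The result can reasonably be read as an association between a higher adaptive-to-innate balance of infiltrating cells, inferred from expression, and a roughly 25% lower hazard of progression. It does not measure absolute cell numbers or establish causation. Confirming that markers fall with tumour purity, and dropping any that do not, would answer the colleague directly.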